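An electron microscopist naturally assumes that a grid blocked on ice stays blocked. Once warmed, however, its plastic film can still hold microtubules, which touch the particles under study by chance and look like binding partners. A second, warm block reduces this.

A chemist likewise credits lead capture to the DNA sequence designed for it. In dilute buffer, though, the backbone and supporting beads retain metals whatever the sequence. In both cases, incidental sticking is counted as the intended interaction.

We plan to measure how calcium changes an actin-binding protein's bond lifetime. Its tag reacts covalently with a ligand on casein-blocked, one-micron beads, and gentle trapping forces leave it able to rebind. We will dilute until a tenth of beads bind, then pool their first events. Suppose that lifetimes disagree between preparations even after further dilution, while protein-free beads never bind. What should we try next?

This plan attributes everything on a support to the designed linkage, but broad surfaces also gather molecules through weak contacts. The casein coat may be as imperfect as the grid's block, holding protein without ligand as the sorbent holds lead without the right sequence. The resulting beads can bind just once, probably because force removes the adsorbed molecule. They inflate the active fraction and may shorten each preparation's lifetimes by a different amount.

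Unlike an empty grid, an empty bead cannot expose the problem, because the protein itself is what sticks. Next, therefore, omit only the ligand, and take those beads through blocking, incubation with the full fusion and washing. Require at least two loaded events for activity, a test that these mocks should almost never pass. Exclude lone events from the calcium comparison, and collect tens of lifetimes from each repeating bead that always releases in one step.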